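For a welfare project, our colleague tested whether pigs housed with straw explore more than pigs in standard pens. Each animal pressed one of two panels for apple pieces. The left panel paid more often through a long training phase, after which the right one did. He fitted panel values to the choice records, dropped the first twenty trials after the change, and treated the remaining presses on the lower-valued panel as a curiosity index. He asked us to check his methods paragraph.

Learned values change quickly after a reversal, but a practised choice can linger for dozens of trials. His index therefore largely counts returns to the left panel, even with twenty trials removed. The pig most set in its ways could be ranked the most curious.

Our review asked for three changes. First, he should verify each pig's trained preference and measure lower-value pressing late in training, when habit favours the better panel. A general increase in randomness should be visible both then and after reversal. Extra presses only on the formerly preferred panel afterwards point towards habit or slow relearning.

Second, he should fit the complete records with P(left) = logistic(βΔQ + κΔH), using left-minus-right differences. Q is value, and H is a running average of choosing each panel, initially zero and updated by η(c − H), where c is 1 for pressed and 0 for unpressed. With η estimated, larger κ indicates more habit and smaller β more randomness.

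Third, since the procedure is unproven, he should simulate pigs differing in each parameter alone. Unless the analysis tells them apart, the index should be renamed "lower-value choice rate" and carry both interpretations.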